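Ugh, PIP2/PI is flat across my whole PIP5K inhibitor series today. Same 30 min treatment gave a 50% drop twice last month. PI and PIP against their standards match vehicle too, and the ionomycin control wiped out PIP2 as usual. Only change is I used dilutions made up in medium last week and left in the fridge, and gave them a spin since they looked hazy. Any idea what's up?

My bet is that the inhibitor precipitated in the fridge and you spun it out, so the cells got little more than medium. The haze fits, as does losing the effect across the whole series, and your ionomycin control shows that the assay can still see PIP2 fall.

Go back to the DMSO stock, bring it to room temperature and check that it's fully dissolved. Do the serial dilutions in DMSO, then add each to medium at 37 °C with immediate mixing, just before use. A 1:1000 dilution keeps DMSO at 0.1% throughout. Check the top dose under the microscope, and if you see crystals or haze, lower the concentration, since spinning or filtering leaves you with an unknown dose.

The compound could also have degraded or stuck to the plastic during its week in medium, which would help explain the lower doses failing. Fresh dilutions fix both. Haze can be microbial growth too, so look at a drop before putting any more on cells.

The quickest test is vehicle, fresh inhibitor and the old dilution, if it's clean, at the dose that gave 50% last month. Run triplicates for 30 minutes with the same serum concentration as before. If fresh works and old doesn't, storage was the problem and you can rerun the series. If both fail, suspect the DMSO stock and try an untouched aliquot or fresh powder.

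To keep the convenience of a ready-made series, freeze single-use 1000× aliquots in DMSO.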